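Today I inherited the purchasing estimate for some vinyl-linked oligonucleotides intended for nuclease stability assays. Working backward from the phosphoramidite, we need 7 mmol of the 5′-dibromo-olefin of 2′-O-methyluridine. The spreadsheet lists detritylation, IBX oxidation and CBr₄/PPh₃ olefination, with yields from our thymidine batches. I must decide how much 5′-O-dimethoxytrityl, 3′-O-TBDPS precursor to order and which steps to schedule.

Copying those yields would have me ordering for a route that may deliver almost nothing. Unlike thymidine, this uridine tends to end up as an unproductive polar compound when its base is left bare. The uracil may react with the aldehyde, although that is only a hypothesis. A bigger order would mostly buy more waste.

I need to schedule N3 benzoylation first, while the 5′-oxygen is still covered. That takes 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, for 3–4 hours at room temperature. The three listed reactions follow it.

Roughly a third of the precursor should reach the olefin. Using the planning factor of 0.35, I get 7 ÷ 0.35 = 20 mmol, and I will add enough for a pilot. If that pilot is mostly polar material, I will check whether the benzoyl stayed on.

I need no extra deprotection day. The group lasts through reduction, palladium coupling, desilylation and phosphitylation, then leaves in the final ammonia treatment.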